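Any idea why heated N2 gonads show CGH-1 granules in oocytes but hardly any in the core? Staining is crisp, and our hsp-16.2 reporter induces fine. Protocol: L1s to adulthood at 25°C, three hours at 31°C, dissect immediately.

My first suspect is the growth at 25°C. Rearing even at 24°C can nearly abolish large heat-induced core granules, possibly through acclimation. Oocyte granules still form and hsp-16.2 still induces, so neither control catches the problem. Grow the worms at 20°C from hatching, ideally for two generations, and shock them 18 to 20 hours after mid-L4. Don't count on a brief return to 20°C to restore the response.

There are three other possibilities, in the order I'd consider them:

- The adults may be older than you intend. Worms develop faster and run out of sperm sooner at 25°C, and arrested oocytes form large CGH-1 granules without any heat shock. Look for stacked oocytes and granules in unheated siblings. If you find them, use younger or mated adults.
- The dose may be marginal for the core, especially in an air incubator, where agar warms slowly. Submerge sealed plates in a water bath and check the temperature in a dummy plate.
- Core granules may be dissolving during dissection. Even if you start immediately, a large batch can sit in cool buffer for some time. Take one plate out at a time and get about ten worms into fixative within five minutes.

The quickest test is to grow N2 at 20°C and 25°C, match them by stage as adults that have recently begun laying, and heat them side by side at 31°C for three hours. Include unheated controls from both temperatures and stain everything together. Score about 20 gonads each for large, small or no granules, using z-stacks through the middle of the pachytene core so that perinuclear P granules aren't counted.

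If most of the 20°C group makes large core granules and few of the 25°C group do, growth temperature is your answer. If neither does, check the growth incubator's actual temperature and try a fresh N2 stock, since losing tiar-1 gives the same pattern. Then try 32°C, 33°C and 34°C for two to three hours. Should that fail too, image a tagged TIAR-1 or GTBP-1 strain live, also raised at 20°C. Core granules there would point to poor CGH-1 recruitment or loss during fixation.

If you need to grow at 25°C, expect few large core granules and include a positive control raised at 20°C. A hotter shock may not bring them back.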